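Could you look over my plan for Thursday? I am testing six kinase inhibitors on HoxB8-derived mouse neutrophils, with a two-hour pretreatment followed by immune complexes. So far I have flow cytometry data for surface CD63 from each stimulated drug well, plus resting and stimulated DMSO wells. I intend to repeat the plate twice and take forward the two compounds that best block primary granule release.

CD63 reaches the surface on other vesicles as well as primary granules. About half the stimulated signal can persist when myeloperoxidase (MPO) release has stopped, and the gap depends on the pathway blocked, so your best compound could look mediocre. Evidence on the gap's size is limited, so measure MPO directly for all six.

On Thursday, give each inhibitor and DMSO both resting and stimulated wells, matching cell numbers and exposure times. Disrupting kinases can lower resting CD63, which your current layout would score as inhibition.

After stimulation, chill and spin the plate. Freeze supernatants with protease inhibitors at −80°C for an MPO ELISA, starting near 1:30 to 1:50. Stain the unpermeabilized pellets for viability, Ly6G and CD63. Drop toxic compounds, since dead cells leak MPO.

For each readout and experiment, calculate percent inhibition as 100 × [1 − (drug stimulated − drug resting)/(DMSO stimulated − DMSO resting)].

Choose your two compounds on mean MPO inhibition across at least three independent experiments. Show CD63 alongside, and call differences within noise ties.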